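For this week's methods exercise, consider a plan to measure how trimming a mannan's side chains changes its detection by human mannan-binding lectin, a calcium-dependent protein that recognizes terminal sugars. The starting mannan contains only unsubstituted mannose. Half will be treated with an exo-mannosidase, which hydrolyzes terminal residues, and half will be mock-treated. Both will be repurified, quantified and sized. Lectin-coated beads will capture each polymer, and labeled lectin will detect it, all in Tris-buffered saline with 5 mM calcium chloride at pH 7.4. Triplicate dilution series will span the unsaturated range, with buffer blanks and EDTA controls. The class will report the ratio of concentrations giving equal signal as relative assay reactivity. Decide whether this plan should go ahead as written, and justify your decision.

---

My first thought is that trimming might not remove what the lectin sees. Taking a terminal mannose off an all-mannose chain usually exposes another mannose, so the signal need not fall in proportion to the sugar released. Complete removal of a branch does eliminate an end, though, and shortening changes linkage and spacing. Reactivity could therefore fall, hold steady or even rise. That makes the outcome uncertain, but any of those results would answer the question.

Could trimming uncover some group that binds differently or blocks the enzyme? In a phosphorylated or otherwise decorated mannan I would worry about that, but this one contains only unsubstituted mannose, so I can drop it.

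The sandwich format bothers me more. A polymer must bind the bead and still offer sites to the labeled lectin, so a smaller molecule could lose signal at both steps. If the class were claiming an affinity or counting terminal residues, that would undermine the conclusion. They are reporting relative assay reactivity, however, and changes in capture and multivalency properly belong to that quantity. Sizing will show how much the polymer changed, and the dilution series avoids the saturated region, where excess mannan could distort detection. Those same curves will show whether one ratio describes the whole range.

Then I wonder about leftovers from digestion. Free mannose could compete for the lectin, and some mannosidases are themselves glycoproteins that it could bind. Repurification addresses both, while quantifying afterward keeps lost material from being mistaken for lost reactivity. The mock treatment accounts for incubation and handling.

I cannot find a problem in the buffer either. Tris at pH 7.4 keeps 5 mM calcium in solution, where phosphate might precipitate it. Buffer blanks reveal labeled lectin sticking directly to the coated beads, and EDTA tests whether the signal has the expected calcium dependence.

I am fairly confident that the measurement matches the modest claim being made, even though I cannot predict the size of the change. I would let the exercise go ahead as written.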